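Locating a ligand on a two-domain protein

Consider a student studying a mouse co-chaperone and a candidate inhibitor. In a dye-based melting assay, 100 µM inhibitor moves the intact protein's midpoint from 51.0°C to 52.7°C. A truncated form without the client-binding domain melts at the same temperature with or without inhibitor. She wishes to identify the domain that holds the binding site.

Shifts of 1–2°C can arise without any specific site. Even detergents can produce them, and the effect may vanish when a hydrophobic domain is removed. The student should therefore melt every construct with 100 µM CHAPS and compare its vehicle-subtracted shifts with the inhibitor's. Matching patterns leave the location unresolved. Because detergents can either stabilize or destabilize, and laboratories report differing outcomes, she must establish the direction and extent for her own protein. Assigning the domain also requires independent evidence, such as a surface plasmon resonance titration that plateaus at plausible stoichiometry.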